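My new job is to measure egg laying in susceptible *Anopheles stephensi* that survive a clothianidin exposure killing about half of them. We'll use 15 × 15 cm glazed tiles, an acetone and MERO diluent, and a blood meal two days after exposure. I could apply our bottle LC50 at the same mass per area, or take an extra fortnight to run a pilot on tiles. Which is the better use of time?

The shortcut assumes that a mixture keeps its strength in a new apparatus. But where activity depends on an additive, an LC50 belongs to the whole arrangement in which it was measured, and may not survive the move.

For insecticides in acetone alone, bottles and tiles roughly agree. For those requiring MERO, tiles can demand about 10 to 200 times more, for reasons still unexplained. My supposed survivors would therefore be nearly the whole cage, barely challenged. If they laid normally, I would wrongly conclude that surviving a severe exposure costs no eggs.

The pilot is worth the fortnight. Because clothianidin responds much more sharply to MERO on tiles than in bottles, I'll fix that first, at 2000 ppm if MERO-only females stay healthy. Then I'll coat tiles with 1.125 ml each, in fivefold steps from 500 to about 0.006 mg/m², dry them for an hour, expose for 30 minutes and score at 24 hours. An LC50 near 1 mg/m² is only a rough expectation, so I'll locate ours with closer doses and use it under identical conditions for the egg experiment.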